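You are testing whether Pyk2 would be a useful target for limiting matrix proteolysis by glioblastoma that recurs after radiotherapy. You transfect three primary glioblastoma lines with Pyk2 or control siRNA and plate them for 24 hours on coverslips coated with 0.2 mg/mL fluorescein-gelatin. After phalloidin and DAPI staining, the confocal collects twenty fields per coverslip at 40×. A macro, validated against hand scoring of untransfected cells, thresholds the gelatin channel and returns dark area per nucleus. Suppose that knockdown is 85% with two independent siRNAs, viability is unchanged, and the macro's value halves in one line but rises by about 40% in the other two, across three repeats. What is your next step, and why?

The same knockdown halves the readout in one line and raises it in two, and the pattern holds across three repeats. Two independent siRNAs make an off-target effect unlikely, and 85% depletion argues against failed transfection. Unchanged viability makes cell death a poor explanation, while uneven coating should not repeatedly favour the same condition in the same lines.

Primary glioblastomas could really differ, perhaps because some compensate through FAK. But before explaining an increase in proteolysis, I need to know that proteolysis is what increased. So far I have only dark area divided by nuclei, from a macro validated on untransfected cells.

Pyk2 helps regulate adhesion, contractility and movement, so losing it could change what that number means. Cells that pull harder might tear or peel the gelatin, leaving dark patches without digesting it. Cells that move differently might spread shallow degradation over more area, or concentrate it into a few deep holes. If cells detach during washing, their footprints remain while their nuclei disappear, and clumped nuclei may be counted as one. Any of these could reproduce with both siRNAs, and the original validation would not cover them.

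These possibilities should leave visible traces. I would expect focal digestion to appear as small holes, often beneath actin puncta, and mechanical clearing as larger gaps with bright, bunched edges. Lost cells should leave vacant footprints alongside lower nuclear counts. The images needed to judge this already exist, so a compensation study or another round of transfections would be premature.

My next step is to open the raw images from all three lines and score a random set of control and knockdown fields blind, with phalloidin, DAPI and the macro's mask overlaid. I would check whether the counted dark regions look like digestion, and whether the change comes from dark area or nuclear number. The line that fell deserves the same scrutiny as those that rose. I am confident this is the right first move, though unsure whether the reversal will survive it, and until then I would not call Pyk2 either a useful target or a line-dependent one.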